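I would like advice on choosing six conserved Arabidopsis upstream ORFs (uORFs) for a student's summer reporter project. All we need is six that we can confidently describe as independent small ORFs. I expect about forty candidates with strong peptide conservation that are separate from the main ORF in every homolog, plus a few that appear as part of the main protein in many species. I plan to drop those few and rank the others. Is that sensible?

Yes, it is. Dropping widely fused candidates causes trouble when the aim is to recover as many regulators as possible, or when exclusion is taken as proof of misannotation. At least one true regulatory family in flowering plants is recorded as fused in around a quarter of its homologous transcripts. A broad survey would therefore keep conserved candidates whose fused share is under 0.3 and leave the widely fused ones open.

You, however, have six places and expect about forty uncomplicated candidates. Losing a regulator from the discarded group costs the project nothing it needs. Including one of that group could cost the student much of the summer, since suspected protein fragments can have the same fused share as a regulator.

Rank the unfused candidates by how many taxonomic orders conserve the peptide and by the evidence for purifying selection. Look over the splice variants of your favourites so that you clone the intended leader, and describe the list as a conservative selection. Drop the widely fused candidates as planned and take the top six.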